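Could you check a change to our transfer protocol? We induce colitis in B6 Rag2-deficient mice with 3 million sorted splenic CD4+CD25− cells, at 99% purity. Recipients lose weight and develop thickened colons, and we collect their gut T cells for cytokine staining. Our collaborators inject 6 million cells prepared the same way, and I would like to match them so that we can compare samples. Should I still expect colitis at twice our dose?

Disease after transfer depends on whether the injected cells can rebuild regulation, which in turn depends on which cell types go in and how many. With CD25-depleted whole spleen, going from 20 to 40 million cells can abolish colitis. That takes three things together: roughly 6 million conventional CD4 cells, plenty of B cells and some residual CD25−Foxp3+ cells.

Your cells are sorted CD4 cells, so you transfer essentially no B cells, and the recipients make none. The B cell support for accumulating converted regulatory cells is missing. Purified CD4 cells still cause colitis at 6–10 million, so go ahead with 6 million.

Use your usual gates, check purity and viability, and inject by the same route as your collaborators. Include a few mice at 3 million to connect the new results with your earlier ones. Weigh and score the animals regularly, allowing for similar or somewhat earlier onset, and keep your humane endpoints. Agree on one harvest day for histology and cytokine staining so that the two laboratories' samples are comparable.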